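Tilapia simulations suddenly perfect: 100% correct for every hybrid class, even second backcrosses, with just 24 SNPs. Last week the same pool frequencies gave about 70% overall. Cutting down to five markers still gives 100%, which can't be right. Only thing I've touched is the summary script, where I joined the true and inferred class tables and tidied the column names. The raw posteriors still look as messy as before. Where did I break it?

You're almost certainly comparing the true class with itself, or the inferred class with itself. If both tables had a column called class, the join probably produced class.x and class.y (class_x and class_y in pandas), and the tidying took both final columns from the same one.

The other likely slip is joining on class as well as ID, which R's merge, dplyr and pandas do by default when the names match. An inner join then silently keeps only the correctly classified fish, while a left join leaves a single class column.

Count the rows before and after the join. If the 24 SNP run drops to about 70% of its rows, the join is discarding the errors. If the count is unchanged, inspect the join keys, the renaming and the line that calculates accuracy.

To fix it, name the columns true_class and inferred_class before joining, deriving the latter afresh from the highest posterior. Join explicitly on individual ID, plus replicate if IDs repeat, and assert that the row count is unchanged.

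Then shuffle the inferred labels before the join and rerun. Accuracy should fall to chance, about 17% for six equally sized classes. Unshuffled, you should be back near 70% with 24 SNPs and lower with five. If not, run last week's script on the same posteriors and compare the intermediate tables.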